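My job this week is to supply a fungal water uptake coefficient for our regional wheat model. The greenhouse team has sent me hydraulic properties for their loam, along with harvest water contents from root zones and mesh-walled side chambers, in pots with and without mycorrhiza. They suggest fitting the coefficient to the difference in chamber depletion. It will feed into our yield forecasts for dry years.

I should measure the mesh's own effect before fitting anything. Drying loam can become partly disconnected at mesh, so I could credit fungi with flow our model already includes.

I will request evaporation runs on fungus-free cores, with and without mesh, with tensiometers straddling the mesh position. Using root-zone potential as the upper reading, I can convert the lower readings into two expected chamber water contents and compare both treatments against them. Provided controls fit the mesh baseline, only depletion beyond the undivided baseline supports an extra uptake term.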